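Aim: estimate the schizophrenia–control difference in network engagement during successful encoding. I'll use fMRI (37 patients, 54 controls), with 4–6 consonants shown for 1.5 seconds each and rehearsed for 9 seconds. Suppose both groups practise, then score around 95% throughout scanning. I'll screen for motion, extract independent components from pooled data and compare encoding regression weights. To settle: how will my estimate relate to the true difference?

The first thing to consider is whether patients would be doing the task less successfully, since lapses and failed encoding could lower their weights. That would need an appreciable accuracy gap. With both groups practised and around 95% correct, errors affect only about one trial in twenty on each side, leaving little room for bias. A ceiling can conceal greater effort in patients, but extra recruitment to achieve the same success is part of what you want to measure.

Encoding also runs straight into rehearsal, so the slow haemodynamic response blends the two. However, 6–9 seconds of encoding and 9 seconds of rehearsal are long enough to separate reasonably well if you model both, along with the probe. The overlap should mainly cost precision. Pooled components could understate differences if the groups' networks had very different anatomy, but the major networks are broadly shared, and pooling gives you a common basis for comparison.

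Your estimate should therefore be close to the true difference in task-related BOLD engagement, with no substantial bias from performance. Sampling uncertainty will be roughly ±0.4 standard deviations for a 95% interval. It will describe patients who can do this task well, on whatever treatment they currently receive.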